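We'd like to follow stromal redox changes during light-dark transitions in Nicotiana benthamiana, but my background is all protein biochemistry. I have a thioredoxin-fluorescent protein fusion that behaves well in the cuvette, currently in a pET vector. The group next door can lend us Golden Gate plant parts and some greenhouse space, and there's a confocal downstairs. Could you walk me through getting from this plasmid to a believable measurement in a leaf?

I'd add a chloroplast transit peptide, express the fusion transiently with Agrobacterium, and calibrate it in the leaf. First check that your fusion reports redox state through fluorescence, ideally as a ratio, and test it from pH 7 to 8. Stromal pH rises over roughly that range in the light and can mimic a response. If it only gives an intensity change, you'll need a reference fluorophore.

Check the linker between the domains too, because a long flexible one can work in the cuvette yet keep a fusion from accumulating in chloroplasts. If yours is well over 30 residues, build a version with about 30 alongside it and confirm that it still responds. The best length depends on the fusion, so let localization and response decide.

Ask your neighbours which Golden Gate standard they use, then amplify the coding sequence without the pET tags and remove internal BsaI and BpiI sites. Assemble a 35S or UBQ10 promoter, a Rubisco small subunit transit peptide, your fusion and a terminator in a binary vector. Build a redox insensitive cysteine mutant with the same linker too, and borrow stromal roGFP2 as a benchmark, remembering that it mainly reports glutathione.

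Transform Agrobacterium GV3101 and resuspend an overnight culture at an OD600 of 0.2 to 0.3 in 10 mM MES pH 5.6, 10 mM magnesium chloride and 150 µM acetosyringone. After two hours, infiltrate leaf undersides of four to five week old plants with a needleless syringe. Image two to three days later.

Mount leaf discs in water and focus on the mesophyll. The signal should coincide with chlorophyll, collected at 650 to 700 nm. Use empty vector leaves to measure autofluorescence, especially with 405 nm excitation, and run an anti-GFP blot, or its equivalent, to check that the fusion is intact.

Dark adapt for 30 minutes, record a baseline, give 10 minutes of light at about 100 to 200 µmol photons per square metre per second, then follow recovery in darkness. The laser itself drives photosynthesis, so scan weakly every 30 to 60 seconds and include a dark only run.

Finish with 10 to 20 mM DTT and, after washing, 2 to 5 mM dipyridyl disulfide to define the endpoints. I'd believe a reversible light response that appears in at least three plants, is absent in the mutant and is blocked by 10 to 20 µM DCMU.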